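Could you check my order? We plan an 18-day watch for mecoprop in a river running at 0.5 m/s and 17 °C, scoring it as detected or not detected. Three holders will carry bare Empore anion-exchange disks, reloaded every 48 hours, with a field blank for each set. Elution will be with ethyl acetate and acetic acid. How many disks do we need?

Contamination on the bank is the usual concern in detection work, and your blanks will reveal it. Before counting, I asked whether any collector has to serve longer than it can last, since late samples would then be lost. Bare disks in such a river can start losing integrity after about seven days, for unknown reasons, and become hard to process. Even covered ones can reach half of equilibrium in six.

The deterioration takes prolonged immersion of the same disk, though. Your campaign lasts 18 days, but each disk sees only two, comfortably within the one to four days suited to bare-disk screening.

Go ahead with them bare. Nine intervals with three samplers and one blank each make 36 disks, plus your normal recovery spikes. Condition them as usual and keep them wet until loading.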